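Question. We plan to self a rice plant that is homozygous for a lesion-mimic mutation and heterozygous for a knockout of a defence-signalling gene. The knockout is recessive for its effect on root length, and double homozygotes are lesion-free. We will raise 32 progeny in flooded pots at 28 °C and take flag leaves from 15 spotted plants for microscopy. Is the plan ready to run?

Model answer. The family size relies on a description of dominance borrowed from another trait. Such descriptions need not transfer. If a response requires a signal to pass a threshold, the small drop caused by losing one gene copy may abolish it, while other traits look normal.

Here the borrowed description concerns roots, and the response is leaf cell death. Half the progeny will be heterozygous. If they form spots, 32 plants should supply about 24 for microscopy. If they stay clean, expect only eight, and the experiment will run short.

A normally recessive mutation can be a dominant suppressor. In Arabidopsis atips1, one defective copy of the salicylic acid gene SID2 prevents lesions, probably through such a threshold, so selfing gives three clean plants per lesioned one. That is grounds for checking the rice, which may behave differently.

The plan is therefore not ready. First grow genotyped heterozygotes, homozygous for the lesion mutation, beside the single lesion mutant under the intended conditions. If both form spots reliably, 32 plants will do. If the heterozygotes stay clean, or there is no time to test them, plan on one quarter spotted and raise about 96, sowing extra to allow for germination.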